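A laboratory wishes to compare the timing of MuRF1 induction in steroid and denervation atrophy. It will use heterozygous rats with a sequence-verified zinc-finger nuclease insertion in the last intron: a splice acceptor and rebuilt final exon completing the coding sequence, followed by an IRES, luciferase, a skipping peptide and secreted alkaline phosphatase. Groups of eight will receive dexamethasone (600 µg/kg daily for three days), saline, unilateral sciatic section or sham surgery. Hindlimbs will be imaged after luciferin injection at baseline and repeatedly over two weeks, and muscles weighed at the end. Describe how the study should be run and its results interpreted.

I start at the native MuRF1 promoter, whose transcript splices into the rebuilt exon. Could the insertion weaken MuRF1 enough to alter atrophy? The coding sequence is complete, the IRES makes luciferase separately, and the other allele is untouched. Even a substantial loss from the edited allele would leave most MuRF1 intact, so a changed time course is unlikely.

Next, the skipping peptide separates luciferase from the phosphatase. Luciferase stays in the fibre and turns over within hours, fast enough to follow induction over days. The phosphatase enters the blood, pooling all expressing tissues, so it cannot identify a limb.

Finally, luciferin must reach the muscle and photons must escape. Altered perfusion and shrinking muscle could shift brightness modestly, but are unlikely to mimic a severalfold induction or move its peak by days.

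I would run the study as planned, imaging shaved limbs in a fixed position at the post-luciferin plateau, daily for the first five days and then every two or three days. I would normalise to each baseline, comparing dexamethasone with saline and denervated limbs with sham and opposite limbs. A few extra rats near the peaks would tie light to MuRF1 mRNA. I expect an early bilateral steroid signal that subsides after dosing, and a unilateral denervation signal that rises over several days and lasts longer. These report MuRF1 expression, with duration partly reflecting a brief versus a permanent stimulus. At two weeks denervated muscles should be clearly lighter, while steroid-treated muscles may have largely recovered.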